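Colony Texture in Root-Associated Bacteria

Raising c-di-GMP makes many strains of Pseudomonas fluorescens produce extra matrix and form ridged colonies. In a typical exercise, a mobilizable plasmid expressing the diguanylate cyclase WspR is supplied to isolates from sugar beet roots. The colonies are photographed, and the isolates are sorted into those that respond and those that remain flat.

A flat colony may simply contain a broken plasmid that still confers resistance. Electroporation reportedly rearranges pBBR1 constructs carrying another cyclase gene, rup4959, in P. putida, whereas conjugation does not. The evidence is slight, so for WspR, mating is only an inexpensive precaution.

Incubate recipient, E. coli donor and pRK600 helper together overnight on a filter, then plate on medium that permits no parent to grow. Examine at least 50 exconjugants per isolate. Before declaring an isolate unresponsive, sequence its recovered plasmid, cure it by unselected growth, repeat the mating and examine another 50.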